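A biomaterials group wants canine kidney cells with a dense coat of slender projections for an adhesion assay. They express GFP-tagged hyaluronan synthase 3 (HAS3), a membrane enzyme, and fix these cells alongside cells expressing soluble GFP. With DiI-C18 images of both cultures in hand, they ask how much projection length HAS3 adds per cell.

Images of fixed, stained cells show only the projections that both survived fixation and took up label.

**1. Why might the DiI comparison understate the gain?**

DiI can leave thin, induced tubules partly or wholly unlabeled. Controls have few such tubules to miss, so the error falls mainly on the overexpressing cells. The evidence is qualitative and comes from another protein, so check HAS3 by tracing the same cells independently in DiI and GFP.

**2. What should the group trace instead?**

They should follow the GFP on HAS3 and give controls a GFP-tagged surface membrane protein that does not induce tubules. Soluble GFP is a poor match because tubules contain little cytoplasm. Alternatively, they can pair red constructs with NBD-C6-sphingomyelin, which fills tubules more completely, and verify it against the tag.

**3. Would agreement between stain and tag justify using fixed cells?**

No, because a destroyed projection vanishes from both channels. Paraformaldehyde can shorten projections or roughly halve their number. They should compare tag-based counts and lengths live and fixed in both cultures, and work live if either declines.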